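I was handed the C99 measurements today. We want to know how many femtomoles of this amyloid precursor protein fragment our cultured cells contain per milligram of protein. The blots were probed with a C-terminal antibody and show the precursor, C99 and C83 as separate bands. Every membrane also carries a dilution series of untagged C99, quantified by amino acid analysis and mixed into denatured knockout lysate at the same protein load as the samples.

My first thought is that this antibody might see the three forms with different efficiencies, although they all contain its epitope. That would matter if I were reading C99 against a full-length standard, or treating its share of the lane signal as a share of molecules. I would then need an independent measurement of each form involved.

Here, though, the standard is C99 itself. Its amount was established without an antibody, and it went through the same transfer and probing in a matching background. I am comparing a molecule with known amounts of that molecule, so the usual standard curve will do.

I will subtract background and plot standard intensity against femtomoles for each membrane. Then I will read each sample's C99 band from its own membrane's curve, using only the linear range, and divide by the milligrams of protein loaded. Anything too strong gets diluted in knockout lysate and rerun, with the dilution accounted for. Anything too weak gets reported as below the quantification limit. Finally, I will summarize across independent cultures.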